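An ampicillin resistance gene sits in the chromosome of Bacillus subtilis WB800, left by an old cloning vector and missing from the usual genotype. Introduce a plasmid, test for that gene by PCR, and you can get a convincing band from cells that took up nothing.

Now take cultured cancer cells given chemotherapy. Their ribosomal RNA usually breaks into a smear. With unnoticed Mycoplasma infection, it can form sharp bands instead. Nobody knows how, but it looks like precise cutting by the cell. In each case, something already living or lodged in the stock shapes the readout, and the procedure gets the credit.

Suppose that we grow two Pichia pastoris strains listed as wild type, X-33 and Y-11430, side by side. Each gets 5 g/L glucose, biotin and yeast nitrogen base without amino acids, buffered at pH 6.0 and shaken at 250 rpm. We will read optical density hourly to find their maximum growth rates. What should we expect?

Expecting a tie means assuming that neither strain's past matters, yet whatever a stock has acquired comes along into every assay. Our growth curve corresponds to those misleading bands, and the unlisted passenger is a mutation. Analogy cannot tell you which one. You have to know that X-33 descends from the histidine-requiring GS115, and that its His4 enzyme, with the substitution C557G, works poorly. Expect X-33 to trail, which could be misread as poorer use of glucose.

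Unlike an infection, this cannot be cured with antibiotics, but we can feed around it. Put 40 mg/L histidine in both preculture and main culture, with zero and double doses alongside. Accept the dose when doubling brings no gain. Y-11430 should respond little. Any remaining gap suggests effects of X-33's more than 70 other inherited mutations, so take your wild-type value from Y-11430 (CBS7435).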